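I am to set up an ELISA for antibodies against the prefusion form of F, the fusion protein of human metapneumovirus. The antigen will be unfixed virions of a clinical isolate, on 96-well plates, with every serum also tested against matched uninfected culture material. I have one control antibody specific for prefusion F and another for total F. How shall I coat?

The obvious worry is antibody binding to cell debris, but the uninfected wells will let me subtract that.

What remains is that I must pick a temperature for a fragile structure, and conventional choices can spoil such structures while sparing the bulk. Pepsin digests of the milk protein lactoferrin can lose much of their antibacterial strength in the customary heat stop, possibly because active components unfold or aggregate.

My own reflex would be overnight refrigeration. If prefusion F suffered, the wells would still be full of antigen, and I would probably call good sera weak.

I have a specific reason to wonder. In the related respiratory syncytial virus, many clinical isolates are less stable at 4 °C than at 20 °C, and a cold day can remove much of a sensitive isolate's prefusion signal without changing total F. The cause is unknown, so for metapneumovirus this is only a suspicion.

I'll provisionally coat in PBS for one to two hours at 20 °C and use the plates at once. I'll also compare both temperatures in triplicate at 0, 12 and 24 hours. From background-subtracted prefusion signal P and total signal T, I'll calculate P/(P + T), and allow refrigeration only for durations that keep it near baseline.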